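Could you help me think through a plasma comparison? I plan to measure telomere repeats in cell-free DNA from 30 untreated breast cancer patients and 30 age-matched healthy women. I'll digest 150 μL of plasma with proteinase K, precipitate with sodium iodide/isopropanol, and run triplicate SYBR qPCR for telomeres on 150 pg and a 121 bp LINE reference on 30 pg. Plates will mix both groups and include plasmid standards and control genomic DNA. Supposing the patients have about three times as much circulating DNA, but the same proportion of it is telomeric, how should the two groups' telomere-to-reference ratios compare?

I'll start with how much DNA there is. Healthy plasma holds roughly 5 to 10 ng/mL, so 150 μL gives about 750 to 1,500 pg before losses. The triplicates need 540 pg. That is tight for some controls, and I would keep spare plasma, but it is feasible. Since each reaction receives a fixed mass, the patients' threefold excess disappears at dilution. An error in measuring that mass also largely cancels, provided both reactions come from the same extract and stay within their standard curves.

Next I wonder whether the LINE signal can track input reliably at only 30 pg. That is about nine haploid genomes, which would be poor for a single-copy gene. With hundreds to thousands of amplifiable LINE copies per genome, however, I have thousands of targets or more, and sampling error is a few percent at worst. Likewise, 150 pg represents roughly 2,000 chromosome ends, each contributing many fragments. Neither assay should run short of template.

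Fragmentation could matter more, because a 121 bp target survives in only about a quarter to a third of typical 166 bp fragments, whereas the shorter, repetitive telomere target is more forgiving. That shifts plasma ratios relative to intact genomic DNA, but a shift shared by both groups cancels. If every patient fragment shortened to 145 bp, I estimate a ratio inflated by roughly 40 to 60%. Tumour DNA is usually a small fraction of the total in untreated breast cancer, though, and most DNA in both groups should have similar nucleosomal sizes. I would expect a much smaller bias, and more DNA does not by itself mean shorter DNA.

So I expect the two groups' telomere-to-reference ratios to be about the same, with a patient-to-control ratio near one. The patients will have about three times as much telomeric DNA per millilitre of plasma, but the normalised measurement will correctly show an unchanged proportion.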